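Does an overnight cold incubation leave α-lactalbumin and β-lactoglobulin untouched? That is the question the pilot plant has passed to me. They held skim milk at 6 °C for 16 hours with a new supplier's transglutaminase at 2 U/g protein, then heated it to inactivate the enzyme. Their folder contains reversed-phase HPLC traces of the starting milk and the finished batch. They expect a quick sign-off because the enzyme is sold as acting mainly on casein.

A preference for casein does not exclude some reaction with whey, and these traces cannot exclude it either. Even a larger whey peak is compatible with less whey monomer, apparently because cross-linked species come off the column alongside it. I do not know how big that effect is under cold conditions, so I need to look with a different separation.

The folder also lacks a proper control. I will repeat their schedule at 0, 1, 2 and 3 U/g, including the final heating, and set aside some starting milk. Whey areas reproducibly above the heated blank would betray extra material under the peaks. Matching areas might only mean that two errors cancel.

My verdict will come from non-reducing SDS-PAGE, with all five samples and milk protein standards across a 4–20% gradient gel. Thinning α-lactalbumin or β-lactoglobulin monomer bands at higher doses would mean the enzyme is modifying them. This preparation could well leave them alone, but I will sign only when replicated, calibrated band measurements are tight enough to exclude a loss the plant would care about.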